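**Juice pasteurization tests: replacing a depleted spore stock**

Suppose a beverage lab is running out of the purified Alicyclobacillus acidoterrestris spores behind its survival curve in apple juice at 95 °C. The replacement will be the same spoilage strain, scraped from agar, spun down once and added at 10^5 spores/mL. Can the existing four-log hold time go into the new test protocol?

The detail that matters is the single spin, which makes the replacement cruder than the stock behind the curve. Crude Bacillus subtilis and B. cereus spores, especially from plates, outlast purified ones in dense aqueous suspension at 90–93 °C. For dilute Alicyclobacillus in juice this is only a risk, and neither the size nor the direction of any difference can be assumed.

**Check:** Prepare two independent harvests, and process half of each the old way and half the new way. Keep heat activation, time in storage and viable inoculum alike. Follow survival of both halves in your juice at 95 °C all the way to four logs, without extrapolating from the early slope. Microscopy and supernatant absorbance at 280 nm can tell the stocks apart, but neither is an established guide to kill time.

**Action:** Use a common curve if the times fall together well inside your safety margin. With conflicting harvests, use the slower result pending more tests. If the preparations differ beyond replicate scatter, the first fix to try is one written cleanup procedure and a hold based on the slowest-dying relevant preparation. Verify it in the pasteurizer before issuing the protocol.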